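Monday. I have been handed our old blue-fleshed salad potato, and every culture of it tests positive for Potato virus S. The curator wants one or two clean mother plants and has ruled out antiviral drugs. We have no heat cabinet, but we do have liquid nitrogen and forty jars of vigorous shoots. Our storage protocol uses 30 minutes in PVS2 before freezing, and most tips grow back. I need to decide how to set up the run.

I should lengthen the PVS2 step until only about 3–5% of frozen tips regrow. Our storage timing keeps as much tissue alive as possible, which probably includes infected cells beside the meristem. Cutting the time would cost shoots without removing this virus, and so would a moderate extension. The nitrogen has to stay too, since a long soak alone won't clean them.

I'll pilot 120, 135 and 150 minutes at 22°C on sucrose-precultured 1 mm tips, freezing each group for an hour. Only organized shoots count, because many tips stay alive without ever making a plant.

Then I need enough material. For a 95% chance of one or more clean plants, I need ln(0.05)/ln(1−y) tips, where y is the regrowth fraction times the clean fraction. Assuming one in 60 gives about 180, so I'll cut 250.

The evidence for these settings is thin, and my own assays must decide. Every regenerant gets RT-qPCR at three months, and negatives get another test after three months in the greenhouse.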